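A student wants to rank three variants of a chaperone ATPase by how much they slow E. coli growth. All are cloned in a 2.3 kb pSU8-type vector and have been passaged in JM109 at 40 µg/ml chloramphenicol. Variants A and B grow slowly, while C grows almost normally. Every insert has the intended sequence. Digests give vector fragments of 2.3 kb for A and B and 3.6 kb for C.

Question 1. Can C be ranked as the least harmful variant?

It cannot be ranked yet. Its backbone has gained 3.6 − 2.3 = 1.3 kb, the length of IS10, which JM109 can harbour. With a burdensome insert, chloramphenicol can select IS10 insertions just ahead of cat that probably strengthen resistance. C's growth may therefore reflect its altered vector, despite the correct insert sequence.

Question 2. What must happen before growth is compared again?

The student should confirm the insertion by PCR and sequencing across the cat promoter. Most importantly, all three variants should be restarted from unaffected DNA at about 10 µg/ml in agar and broth, provided this stops untransformed JM109. Passages should be few. Dropping to the customary 25 µg/ml can still select the insertion.

Question 3. When is the new ranking trustworthy?

It is credible once plasmids from the measured cultures show the correct insert and only the 2.3 kb backbone, using enzymes without sites in IS10. Support for the lower dose is limited, so every variant needs this check.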